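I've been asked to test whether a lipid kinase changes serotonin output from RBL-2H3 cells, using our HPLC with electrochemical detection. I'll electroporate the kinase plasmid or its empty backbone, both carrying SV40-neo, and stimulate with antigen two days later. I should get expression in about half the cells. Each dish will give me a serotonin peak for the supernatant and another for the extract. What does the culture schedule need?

However precise the HPLC is, each peak pools a whole dish, and with only half the cells expressing I could overlook a real effect. A day of G418 brings these cells to around 90% positive and can make a hidden secretion difference visible. That is probably from losing the untransfected cells, although higher expression in the remainder could play a part. I'll grow at least double the cells, allow 24 hours of recovery, then give both kinase and backbone cultures 0.6 mg/ml G418. At hour 48, I'll stimulate equal numbers of live survivors.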